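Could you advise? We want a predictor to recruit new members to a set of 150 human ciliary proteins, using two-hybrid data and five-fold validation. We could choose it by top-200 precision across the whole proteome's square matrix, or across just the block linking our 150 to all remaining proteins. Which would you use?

Reply: One option admits a class of unusually easy answers. Whenever something incidental lifts a score, the candidate with most of it looks best. In super-resolution imaging, for instance, a protein that becomes more abundant can seem better colocalised, probably because its signal is less noisy.

The square matrix includes self-pairs, which are positive far more often than other pairs. A model favouring them could win there, and pass bench tests, without recruiting anyone to your set.

Use the block, which contains no diagonal. Remove training pairs, restrict held-out positives to that block, and draw each top 200 afresh. If you also report the square matrix, count each model's self-pairs and give results on and off the diagonal separately.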